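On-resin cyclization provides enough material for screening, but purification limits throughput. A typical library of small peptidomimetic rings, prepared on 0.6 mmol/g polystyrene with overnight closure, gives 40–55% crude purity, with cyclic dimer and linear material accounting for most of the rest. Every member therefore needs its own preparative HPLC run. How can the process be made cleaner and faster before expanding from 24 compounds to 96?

Lower the loading to about 0.15 to 0.2 mmol/g first, since 0.6 mmol/g encourages neighbouring chains to dimerize. Buy low-loading resin, or couple a limited amount of the first residue and cap the rest. A PEG-grafted support such as TentaGel may also improve closure. Allow three to four times as much resin.

Treat the linear material separately, checking its mass to distinguish unreacted precursor from dead ends. For incomplete closure, try two treatments of one to two hours with fresh reagents, at 50 °C if the chemistry permits. For lactams, use PyAOP or DIC/Oxyma, since HATU can cap the amine.

Before expanding, compare two resins and two closure conditions on a good, an average and a poor member. If dimer persists, cleave the protected precursors and cyclize at about 1 mM. Cyclative release is worth considering if you can change the linker, because unclosed chains stay on the bead, although dimers can still emerge.

For the 96, use filter plates and parallel C18 solid-phase extraction, with a scavenger resin for linear material if it has a unique reactive group. Extraction rarely removes dimer well, so reserve short, mass-directed HPLC runs for wells below roughly 80 to 85% purity. Screen the rest directly, then confirm hits with purified material.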